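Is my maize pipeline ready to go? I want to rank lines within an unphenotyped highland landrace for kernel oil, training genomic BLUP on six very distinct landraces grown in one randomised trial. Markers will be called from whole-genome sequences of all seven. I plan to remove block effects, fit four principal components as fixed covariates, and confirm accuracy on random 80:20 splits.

Best answer: People will ask whether your markers miss highland variation, but sequencing all seven landraces answers that. I'd look instead at exporting a fitted adjustment to a group that had no say in fitting it. A fixed slope is taken at face value however weakly the data support it, so its error can grow large in unfamiliar material.

Your component slopes will be learned from six landraces and applied to differences among highland lines. That could promote mediocre lines, while your random splits, which train on all six, look reassuring. In another grass, fixed components sometimes slash accuracy within a new population, probably in this way. Results from other groups are mixed, so treat it as a possibility to test in your maize.

Make two changes first. Keep the block adjustment, but default to an intercept-only model with all seven landraces in the relationship matrix. Don't swap in a landrace factor, as population factors usually lose some accuracy in that grass too. Then replace the splits with six leave-one-landrace-out runs, scored within the omitted landrace. Check the biggest drop as well as the average, and restore the components only if they reliably help.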